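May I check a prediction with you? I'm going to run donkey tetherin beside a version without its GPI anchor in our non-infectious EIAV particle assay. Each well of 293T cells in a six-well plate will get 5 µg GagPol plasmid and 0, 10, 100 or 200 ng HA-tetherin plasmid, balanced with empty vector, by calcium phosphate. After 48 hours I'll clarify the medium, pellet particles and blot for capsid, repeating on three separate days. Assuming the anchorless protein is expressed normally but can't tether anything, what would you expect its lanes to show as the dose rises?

Let's begin with what makes the band. The antibody sees capsid-containing protein that left the cells, survived clarification and pelleted. Its intensity therefore depends on how much Gag we make and what fraction gets out. With no tethering at all, and the same 5 µg of GagPol plasmid in every well, we should recover about the same amount each time.

Could rising tetherin expression lower Gag production and imitate restriction? Our top dose is 200 ng, only 4% of the GagPol input, and empty vector keeps total DNA constant for the calcium phosphate precipitate. To give a convincing decline on a blot, that small addition would need to cut production by something like half. Promoter competition is unlikely to do that. An anchorless membrane protein could stress the secretory pathway, but normal expression at this dose gives us little reason to expect a major effect on Gag, which is made in the cytosol. Blotting the matching lysates for Gag and HA would show it directly.

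Could something else supply capsid and hide a decline? Debris from damaged cells can carry Gag, but clarification removes most of it, and the remainder would have to rival particle release. Our wild-type series tests this too, because a clear fall there shows that background is not swamping the assay. We just need an exposure at which the bands are not saturated.

So we expect the anchorless lanes to stay essentially flat, with pelleted capsid at 10, 100 and 200 ng resembling the zero-dose lane. In the lysates, HA signal should rise with dose while Gag stays steady. Intact donkey tetherin, by comparison, should progressively reduce the capsid recovered from the medium.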